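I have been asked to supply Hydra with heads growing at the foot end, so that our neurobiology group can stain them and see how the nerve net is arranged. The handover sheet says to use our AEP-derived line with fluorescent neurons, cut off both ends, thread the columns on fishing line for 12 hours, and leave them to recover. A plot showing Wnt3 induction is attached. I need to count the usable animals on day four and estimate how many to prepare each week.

I cannot estimate production until I know that this line yields any. Its AEP background worries me most. After transverse impalement, Basel and 105 make ectopic oral structures, whereas AEP makes essentially none. The attached plot does not reassure me, because all three turn on Wnt genes when wounded.

The sheet also lacks a cut. A regenerating oral end suppresses the aboral one, probably by recovering its inhibitory ability sooner. Even Basel would give me few or no specimens under these instructions.

I will therefore run a pilot first.

1. I will obtain Basel and test it alongside our line and its parental stock. The evidence against AEP is thin and comes from crosswise wounds, so I should check lengthwise threading myself.
2. I will remove each head and foot and thread the column immediately, recording which end is oral.
3. After 12 hours, I will remove the line and cut off the oral half. I will keep the aboral pieces individually and track their orientation, so that I do not mistake ordinary oral regeneration for an ectopic head.
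4. As a positive control, I will impale Basel lacking head and foot transversely through the middle for 12 hours. Impaled intact polyps will be my negative control.
5. Four days after injury, I will count ectopic tentacles per animal. I will tally complete heads separately, since a single tentacle will not serve the staining project.
6. I will divide the weekly number of specimens needed by the fraction with usable heads, then allow extra for staining losses.

If Basel responds and our line does not, I will suspect the background and propose antibody staining of neurons in Basel. If the positive control fails too, I need to examine my handling and the cultures. Should the fluorescent neurons prove essential, grafting or drug-induced heads remain worth testing, because failure after impalement does not exclude either.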